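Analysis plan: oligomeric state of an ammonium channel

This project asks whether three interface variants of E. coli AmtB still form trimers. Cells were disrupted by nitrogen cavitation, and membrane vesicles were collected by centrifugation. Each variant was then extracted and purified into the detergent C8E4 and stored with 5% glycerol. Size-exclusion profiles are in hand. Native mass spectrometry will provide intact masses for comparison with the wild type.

Samples will receive standard preparation, including glycerol removal. Keeping glycerol is useful when intact, protein-dense native vesicles are sprayed, because they need mild supercharging for in-source release and protection from aggregation during long acquisitions. Our proteins have been purified into detergent micelles, so no vesicle remains to be stabilized or dispersed.

We will exchange each sample into 200 mM ammonium acetate containing C8E4 at twice its critical micelle concentration, with no supercharger. After nanoelectrospray, we will raise collisional activation just enough to strip the detergent and resolve the wild-type charge states. Those settings, the emitter size and the protein concentration will then be fixed for all variants.

A trimer will be assigned when the measured mass equals three monomer masses, allowing for retained lipids. We will confirm it by isolating the ion, ejecting a subunit, and checking that product masses and charges sum to the precursor. Where monomers appear in survey spectra, we will lower the activation and consult the size-exclusion profile before attributing them to the mutation.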